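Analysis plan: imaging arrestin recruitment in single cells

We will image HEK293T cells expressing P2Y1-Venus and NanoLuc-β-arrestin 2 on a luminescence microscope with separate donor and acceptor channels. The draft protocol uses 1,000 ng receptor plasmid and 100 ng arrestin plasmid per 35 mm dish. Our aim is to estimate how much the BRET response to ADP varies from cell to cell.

Receptor dose will be settled before variability is analysed. P2Y1 is constitutively active, so a tenfold plasmid excess can recruit arrestin before stimulation. On a microscope, just as in a plate reader, the cells richest in receptor could then be scored as nonresponders.

Pilot dishes will receive 100 ng arrestin plasmid and 1, 3, 10, 30, 100, 300 or 1,000 ng receptor plasmid, with empty vector equalising total DNA. Each dose will be imaged after 15 minutes with vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2500.

BRET will be background-corrected acceptor intensity divided by donor intensity. Net basal BRET will be vehicle minus donor-only BRET, and ΔBRET will be ligand minus vehicle BRET.

We will reject doses with a high baseline that MRS2500 lowers and ADP barely raises. The main experiment will use the dose giving the largest reproducible positive ΔBRET, probably a low one, provided donor brightness is stable and the baseline falls with dilution. These doses are only a screen, so any new construct will need its own pilot.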